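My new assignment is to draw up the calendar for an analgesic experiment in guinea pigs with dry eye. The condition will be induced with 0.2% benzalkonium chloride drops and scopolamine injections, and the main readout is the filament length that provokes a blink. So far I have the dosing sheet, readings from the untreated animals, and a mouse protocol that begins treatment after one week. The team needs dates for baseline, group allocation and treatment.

What must be true before I can measure pain relief? The animals must be hypersensitive. The mouse calendar would start treatment just as these corneas approach their numb, swollen, sometimes ulcerated stage around day 10. That numbness passes despite continued exposure, and by day 21 sensitivity is above normal. Starting early would tangle any drug effect with this reversal.

I will therefore schedule induction for all 35 days: drops in both eyes three times daily, and 0.5 mg scopolamine hydrobromide subcutaneously four times daily for animals near 350 g. Saline controls, veterinary checks and humane endpoints go in from the start.

Baseline belongs on day 21. I will randomize only if swelling and ulcers have mostly gone, dryness remains, and model animals blink at longer filaments than controls. Otherwise I review welfare and retest, since this schedule has only modest support, from male albino animals.

Treatment occupies days 22–35. I will call it analgesia only if thresholds approach normal, corneas do not deteriorate, and the concurrent vehicle group stays hypersensitive.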